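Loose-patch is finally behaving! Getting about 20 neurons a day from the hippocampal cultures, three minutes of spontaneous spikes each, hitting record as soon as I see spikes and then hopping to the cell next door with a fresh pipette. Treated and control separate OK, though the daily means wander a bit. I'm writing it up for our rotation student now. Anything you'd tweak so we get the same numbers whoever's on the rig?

The main thing I'd change is hitting record as soon as you see spikes. Landing a pipette, even one filled with bath solution, can mechanically set off a calcium wave that leaves nearby neurons more excitable for minutes, so your numbers may partly reflect the operator's touch. Starting on spikes also favours active cells and bursts. That may not explain the wandering means, but it matters with new hands on the rig.

1. Standardize the approach. Specify pipettes of 3 to 5 MΩ filled with bath solution, about 10 mbar on a gauge, and a seal range such as 20 to 50 MΩ, with zero holding current.
2. Start on a timer. Wait ten minutes after sealing, restarting after any further approach, then record for three. The effect is less certain with loose seals and hippocampal cells, so record five or six cells for fifteen minutes from contact and bin the rate by minute. If it levels off early, shorten the wait to five for both groups.
3. Stop hopping next door, since that cell may still be recovering. Move about 1 mm between cells, following a set pattern.
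4. Choose cells by appearance and keep the quiet ones. Count them as zero if a stimulus at the end confirms you can detect their spikes.
5. Fix the conditions. Use the same bath recipe and flow, hold temperature within 1 °C, allow 10 to 15 minutes to equilibrate, and cap each coverslip at an hour. Match culture age and time since feeding.
6. Interleave treated and control coverslips daily, blinded, with fixed spike detection and exclusion rules. Use at least three independent preparations and account for coverslip and preparation in the analysis, since cells in one network aren't independent.

Before handing over, both record from sister coverslips on the same day and compare rates and the fraction of silent cells. Expect fewer cells per day.

You can also check your existing data now by comparing minute one with minute three in each group. A consistent trend suggests the cells were still settling. A flat rate doesn't rule that out, since recovery can outlast the whole recording, so analyse old and new data separately.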